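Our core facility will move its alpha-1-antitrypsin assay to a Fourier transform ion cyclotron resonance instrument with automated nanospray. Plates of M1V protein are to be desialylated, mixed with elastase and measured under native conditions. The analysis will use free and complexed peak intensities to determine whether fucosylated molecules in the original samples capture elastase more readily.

Pair every digested well with an untreated well of the same sample. Neuraminidase leaves fucose on M1V but eliminates the monofucosylated form's higher relative yield of elastase complex, and a change of analyzer should not be expected to restore it.

Both wells will receive equal substoichiometric elastase in 200 mM ammonium acetate. We will compute complex over free intensity for each glycoform, then divide the monofucosylated result by its non-fucosylated counterpart. Independent preparations will define scatter. Wherever paired wells disagree beyond it, we will report native binding from the untreated well.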